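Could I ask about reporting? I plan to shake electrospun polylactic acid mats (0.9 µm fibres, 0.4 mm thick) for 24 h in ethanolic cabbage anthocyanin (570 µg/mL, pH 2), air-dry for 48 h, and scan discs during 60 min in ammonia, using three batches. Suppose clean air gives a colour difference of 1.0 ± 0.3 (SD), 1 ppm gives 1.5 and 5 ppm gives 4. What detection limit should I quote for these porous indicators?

Your blank is 1.0 rather than zero, so the usual threshold is the blank mean plus three standard deviations, or 1.9. The 1 ppm response of 1.5 falls below that, while 5 ppm is well above it.

I did wonder whether a day in acidic ethanol might swell or fuse the fibres and restrict gas access. But ethanol doesn't dissolve polylactic acid, and that little dye is unlikely to fill the pores. More decisively, you are calibrating the finished discs, so any change in structure is already included in their response and cannot invalidate the limit.

Between 1 and 5 ppm, the slope is 2.5 divided by 4, or about 0.63 colour units per ppm. Reaching 1.9 takes another 0.4 units beyond the 1 ppm reading, which puts the crossing at roughly 1.6 ppm. With that spacing of concentrations, I'd round it and report an estimated detection limit of about 2 ppm ammonia after 60 minutes, by scanner, using the blank plus three standard deviations and linear interpolation.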